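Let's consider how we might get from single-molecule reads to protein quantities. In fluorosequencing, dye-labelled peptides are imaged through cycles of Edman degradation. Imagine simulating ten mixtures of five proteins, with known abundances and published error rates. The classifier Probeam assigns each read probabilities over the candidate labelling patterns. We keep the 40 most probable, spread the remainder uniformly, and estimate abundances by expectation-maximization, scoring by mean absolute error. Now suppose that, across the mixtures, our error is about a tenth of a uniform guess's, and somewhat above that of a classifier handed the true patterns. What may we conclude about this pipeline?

Let's put our three estimators on the board. The uniform guess ignores the reads, so it shows the error with no information. The classifier handed the true patterns makes no reading mistakes, but still faces finite sampling and patterns shared between proteins. Our pipeline faces those same limits, plus ambiguous reads and our approximation to their probabilities.

Could keeping only 40 candidates distort things? It would matter if much of the probability lay in the discarded tail and that tail favoured particular proteins. With five proteins, we have roughly tens to a few hundred patterns, and an informative read fits only a few well. Any damage is also already included in our measured error, so truncation can explain only something on the scale of the modest gap to the ideal classifier.

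Could the simulation flatter us? If the classifier assumes the error model that generated the reads, we have spared it the miscalibration of a real instrument. Five proteins are also much easier to distinguish than thousands. These differences could matter considerably in later applications, but they don't undermine the comparison we actually ran.

So we may conclude that the pipeline works for simulated five-protein mixtures at these error rates. It removes about 90% of the uninformed error and comes reasonably close to perfect pattern identification, with the remaining gap attributable to read uncertainty and possibly truncation. That is a sound proof of principle. Accuracy on real reads, whole proteomes and very rare proteins remains to be tested.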